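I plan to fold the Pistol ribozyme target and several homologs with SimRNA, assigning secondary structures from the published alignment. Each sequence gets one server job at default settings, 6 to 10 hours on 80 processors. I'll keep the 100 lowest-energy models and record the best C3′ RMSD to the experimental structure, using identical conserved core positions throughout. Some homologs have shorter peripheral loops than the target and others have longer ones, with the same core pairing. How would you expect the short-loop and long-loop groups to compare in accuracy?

If I imagine this comparison misleading me despite identical settings and core positions, I would work backwards from the RMSD to the retained models, and then to the restraints. A pairing error inherited from the alignment would be invisible to those controls. Pistol's pseudoknot matters most, since omitting it could leave both groups with good helices but poor global folds. That would be serious, but it is unlikely with an established alignment, provided the pseudoknot survives conversion into each input file.

I also wonder whether a lucky random seed could flatter a homolog, especially when I score only its best model. However, a default job pools multiple replica-exchange runs, so it already contains several independent searches. Luck could swap two closely matched sequences, but to create a group difference it would have to favor several members of one group together. I would not expect that to dominate.

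Length, by contrast, acts consistently. Longer unpaired loops add conformations to search and opportunities for incorrect contacts. Excluding them from the RMSD removes their direct contribution, but they can still disturb core packing during folding. Shortening could hurt if it removed a tertiary contact or strained a connection, although natural homologs with variable peripheral loops should mostly avoid this.

I therefore expect the short-loop group to reach lower best core RMSDs on average, with some members possibly beating the target sequence itself. The advantage will probably be modest, with overlap between groups, and the plan is a reasonable way to measure it.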